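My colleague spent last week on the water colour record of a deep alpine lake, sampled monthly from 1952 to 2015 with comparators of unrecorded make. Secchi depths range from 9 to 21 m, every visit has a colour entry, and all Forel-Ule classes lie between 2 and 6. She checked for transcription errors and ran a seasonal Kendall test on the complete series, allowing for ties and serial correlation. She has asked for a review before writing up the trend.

Keep the full series and write up the analysis as it stands.

The concern with undocumented comparators is that some crews had only the Forel portion of the scale, classes 1-11, and lacked the Ule portion, classes 12-21. That matters where water is yellowish or brown. Such water gets forced into a lower class or left unscored, and the later arrival of the missing tubes imitates browning. In a turbid record, one would look for years lacking high classes at shallow Secchi depths and remove the affected periods.

This lake never approaches those conditions. The disc was always visible to at least 9 m, no visit went unscored, and the highest class sits five below the top of the Forel portion. An observer would have chosen the same tube with or without the Ule set in the box. Blue, clear water fully explains the lack of high classes, and cutting early years would only waste information.

Her test suits ordered monthly data. She should report its tau and p-value, with median classes by decade to convey the size of any shift.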